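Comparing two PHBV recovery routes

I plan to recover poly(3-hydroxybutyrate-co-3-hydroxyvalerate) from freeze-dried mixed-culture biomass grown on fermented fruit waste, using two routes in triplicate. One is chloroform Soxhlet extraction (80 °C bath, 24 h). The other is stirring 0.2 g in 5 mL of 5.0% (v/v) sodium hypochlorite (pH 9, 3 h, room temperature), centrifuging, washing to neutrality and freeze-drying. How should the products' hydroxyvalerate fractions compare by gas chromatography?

Alkaline hypochlorite can cleave polyester chains while it digests the cells, so that product may have a lower molecular weight and a broader size distribution than the chloroform extract. Gas chromatography, however, measures composition after methanolysis has deliberately broken every chain into methyl 3-hydroxybutyrate and methyl 3-hydroxyvalerate. The starting chain length does not enter into their ratio.

To shift that ratio, the treatment would have to dissolve away a substantial amount of polymer enriched in one monomer. Three hours at room temperature and pH 9 is mild for solid granules, and the two units have very similar ester chemistry. A chain of several thousand units can be cut several times and still remain insoluble and be collected in the pellet. Exhaustive chloroform extraction likewise recovers the copolymer with little selectivity.

The two routes should therefore give essentially the same hydroxyvalerate fraction, expressed as HV/(HB + HV) in mol%, within the scatter of the triplicates, even if their purity, yield and molecular weight differ.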